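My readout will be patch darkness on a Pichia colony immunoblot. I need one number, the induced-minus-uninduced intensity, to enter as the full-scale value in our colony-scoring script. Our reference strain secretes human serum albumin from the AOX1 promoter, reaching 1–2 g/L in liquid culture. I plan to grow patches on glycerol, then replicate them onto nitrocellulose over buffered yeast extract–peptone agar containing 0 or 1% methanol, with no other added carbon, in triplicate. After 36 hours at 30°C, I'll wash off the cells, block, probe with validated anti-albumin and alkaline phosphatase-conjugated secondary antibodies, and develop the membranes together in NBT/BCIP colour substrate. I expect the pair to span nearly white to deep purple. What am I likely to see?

Your induced patches should be deep purple, since a strong secretor will be sitting on a protein-binding membrane for 36 hours. Some methanol will evaporate, and peptone may compete for binding sites, but at this output even a large loss should leave ample albumin. Validated antibodies and joint development also deal with the main concerns about specificity and timing.

The white end depends on what the cells do without methanol. Glycerol represses AOX1, but the little carried over should soon be consumed or diffuse away. The cells will then live on yeast extract and peptone with no added repressing carbon source. Under those conditions AOX1 becomes derepressed, giving expression that can reach a few percent of the induced level.

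Whether that shows depends on the absolute amount. As a rough estimate, 1–2 g/L from a culture containing 20–100 g/L of dry cells is at least 10 micrograms of albumin per milligram of cells. An induced patch with a few tenths of a milligram of biomass could therefore deposit several micrograms. Even at 1% of that, and allowing severalfold less for poorer growth, an uninduced patch would deposit around ten nanograms, while alkaline phosphatase with NBT/BCIP can detect about a nanogram or less in a small spot.

Meanwhile, the induced patch cannot darken in proportion to its output, because antibody binding and precipitate darkness both saturate. A hundredfold difference in secretion can thus become a modest difference in colour. Shorter development would lighten the uninduced patch, but would not make it a true zero, and triplicates would simply reproduce the same raised baseline.

You are therefore likely to see clearly purple uninduced patches beside deep purple induced ones, possibly with little separating them. The exact gap needs measuring, but I expect it to understate your range, so using it as full scale would inflate scores and magnify noise.

Run the blot with one addition, the albumin-free parent strain patched on the same membranes, and enter the induced reference minus that parent on methanol as your full-scale value. Stop development while the reference is still darkening, and keep that time for the colonies you score.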